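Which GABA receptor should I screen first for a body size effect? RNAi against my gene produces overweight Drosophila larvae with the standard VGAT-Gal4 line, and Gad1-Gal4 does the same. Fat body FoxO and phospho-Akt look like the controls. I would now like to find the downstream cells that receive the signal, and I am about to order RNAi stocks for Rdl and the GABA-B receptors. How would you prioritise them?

Your VGAT-Gal4 line is the detail that stands out, because it also labels the larval insulin-producing cells (IPCs), which regulate growth. Gad1-Gal4 does not. The drivers cover different populations, each containing GABA-negative neurons, so your larvae could be heavy for two reasons, neither involving GABA release. A receptor screen would then chase the wrong signal. IPCs also seem capable of changing size without insulin-like peptides, so your normal readouts leave them in play.

Before ordering, stain reporter crosses for GABA and Ilp2, and see whether Ilp2-Gal4 knockdown increases mass. Then combine VGAT-Gal4, your RNAi, Ilp2-LexA and LexAop-Gal80 to spare IPCs. Weigh each sex against matched controls, with and without this protection. Losing the excess mass implicates IPCs, losing some suggests multiple sites, and keeping it points to other cells. An IPC origin is unproven for this driver, and protection can fail, so check that your protein returns in IPCs.

Prioritise receptors once an intersectional experiment, validated by GABA staining, ties the phenotype to GABA-positive cells. Excluding IPCs alone cannot establish that.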